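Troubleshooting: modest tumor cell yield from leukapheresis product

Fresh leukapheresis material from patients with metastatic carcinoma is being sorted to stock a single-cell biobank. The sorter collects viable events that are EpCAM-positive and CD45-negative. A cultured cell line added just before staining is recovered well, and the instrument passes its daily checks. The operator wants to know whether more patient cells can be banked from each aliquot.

The telling detail is that the control cells were added just before staining. They start without CD45, whereas patient tumor cells may have collected it from leukocyte vesicles. The control therefore passes a gate that can reject real targets.

To correct this, stop excluding on CD45. Label CD3, CD14, CD16, CD19, CD20 and CD56 with one shared color, omitting any the tumor expresses. From live, nucleated, EpCAM-positive singlets, bank the cocktail-negative cells as separate CD45-positive and CD45-negative lots. Hold cocktail-positive events as a third lot, because CD3, CD14 and CD16 can appear on tumor cells too. Decide their fate only after microscopy and, preferably, copy-number comparison with the patient's leukocytes.

To test the fix, culture the cell line with leukocytes across a permeable insert for about 16 hours. Confirm that it is CD45-positive and cocktail-negative, then spike it in and measure recovery.

Support for these gates is limited and comes from ordinary blood. Check the CD45-positive lot for doublets and stray leukocytes, and measure each lot's background in comparable healthy material.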